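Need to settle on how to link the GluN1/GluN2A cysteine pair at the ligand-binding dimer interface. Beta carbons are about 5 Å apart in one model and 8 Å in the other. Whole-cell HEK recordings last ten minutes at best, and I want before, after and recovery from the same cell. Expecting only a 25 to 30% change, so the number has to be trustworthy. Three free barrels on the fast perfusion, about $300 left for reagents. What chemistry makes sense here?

I'd buy the short bifunctional crosslinker MTS-2-MTS. It is flexible enough for either distance, reacts quickly and is cleaved by DTT. A direct disulfide needs beta carbons around 4 Å apart, so copper phenanthroline is the fallback.

Alongside your usual wash, use the barrels for 100 µM each of glutamate and glycine, 2 to 10 µM crosslinker for 30 seconds, and 5 mM DTT for two minutes. Take three responses per stage. Prereduce the coverslip, and dilute crosslinker from dry DMSO for each cell because it hydrolyzes.

DTT itself potentiates these receptors enough to obscure your effect, so use GluN1 C744A/C798A if possible and include 10 µM DTPA to remove zinc. Run vehicle cells for rundown, plus the background construct and both singles, since attachment at one end can mimic bridging.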